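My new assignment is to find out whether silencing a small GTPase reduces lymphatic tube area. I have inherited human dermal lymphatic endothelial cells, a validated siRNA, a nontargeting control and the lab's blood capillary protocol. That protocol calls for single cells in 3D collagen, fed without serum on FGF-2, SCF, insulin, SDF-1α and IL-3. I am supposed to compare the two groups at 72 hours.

I need controls that actually make tubes. On this medium, both groups would probably give cords that seem to unravel, obscuring any knockdown effect. I will therefore add IBMX at 100 µM, with forskolin, SB239063 and tubacin at 10 µM each, immediately after gelation and again with the 48-hour feed. Opposing regression early should produce open, branching networks by day three, without VEGF-C or phorbol ester. The evidence is limited, so I will first verify lumens by confocal alongside drug-free gels. The drugs could also mask a knockdown effect.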